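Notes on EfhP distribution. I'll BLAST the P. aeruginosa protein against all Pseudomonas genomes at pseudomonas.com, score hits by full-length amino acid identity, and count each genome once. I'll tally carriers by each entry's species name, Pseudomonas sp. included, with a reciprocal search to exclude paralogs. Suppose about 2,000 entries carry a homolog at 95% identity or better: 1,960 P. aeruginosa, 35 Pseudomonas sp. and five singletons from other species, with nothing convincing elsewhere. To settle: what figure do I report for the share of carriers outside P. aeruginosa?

The arithmetic gives 40 of 2,000, or 2%, but it compares two different things. Carriage is measured from sequence, whereas species comes from a submitter's label. The 35 Pseudomonas sp. entries are unassigned, which does not place them outside P. aeruginosa. The reciprocal search checks the gene's identity and leaves the genome's untested.

Naming errors won't cancel, either. Mislabelling just 2% of a large P. aeruginosa pool would create your entire outside group, while there are hardly any outside carriers to be mislabelled in the other direction. The pattern points the same way. Identity of at least 95% is typical within a species, and isolated singletons with no divergent homologs in relatives look more like misnamed genomes than real spread. Recent transfer or contamination could explain a few.

I wouldn't report 2%. Compare those 40 genomes with type strains by average nucleotide identity, using about 95–96% as the species boundary and including the close relative P. paraeruginosa. I expect most or all to be P. aeruginosa, leaving a share near zero. Until then, report that five entries (0.25%) bear other, unverified species names and 35 (1.75%) are unassigned, with no carrier yet confirmed outside P. aeruginosa.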